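Whatever is barely stuck down may leave when liquid arrives, and I then measure something I never intended.

I read that slices of aerogel implant survive cutting but slip off common adhesive slides during staining, possibly through poor contact. The hole looks as though the body absorbed the implant. Albumin-coated glass holds the slices.

Likewise, fresh molybdenum disulfide coatings on filters can peel off in water if never dried, probably because they sit too loosely on the support. Brief warming helps. In both cases, a hold that sufficed during preparation fails on wetting.

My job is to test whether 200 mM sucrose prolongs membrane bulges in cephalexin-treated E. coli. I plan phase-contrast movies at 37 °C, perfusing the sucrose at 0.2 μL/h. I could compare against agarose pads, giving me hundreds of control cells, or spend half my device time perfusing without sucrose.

I also have a delicate attachment facing liquid, which could undo it unnoticed. My slice or coating is the bulge, and its support is the cell. But a freed bulge can stay in view, stop growing and persist. That probably helps explain why even gentle perfusion lengthens lifetimes, a delay I would credit to sucrose.

I'll spend the device time, keeping drug, flow and medium switch identical. I can't glue or bake living cells, so I'll film every two seconds and score detachment as a separate outcome. For each condition I'll report the detached fraction, with lifetimes both including and excluding those bulges.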